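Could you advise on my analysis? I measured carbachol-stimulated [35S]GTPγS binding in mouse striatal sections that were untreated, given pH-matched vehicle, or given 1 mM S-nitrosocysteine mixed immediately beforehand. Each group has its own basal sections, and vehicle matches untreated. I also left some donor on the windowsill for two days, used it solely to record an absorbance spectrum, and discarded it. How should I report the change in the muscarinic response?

These signals arise when activated receptors load G proteins with radioligand, so they reflect whatever solution bathed the tissue. Trouble comes when decayed S-nitrosocysteine is applied as a supposedly inert control, since it can suppress stimulated binding by itself. Your windowsill sample went only into a cuvette, and no section met it. Your ordinary comparison is therefore sound. Subtract each group's basal binding from its carbachol binding, divide the donor group's difference by the untreated difference, and multiply by 100. Report that percentage with its variation between animals.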